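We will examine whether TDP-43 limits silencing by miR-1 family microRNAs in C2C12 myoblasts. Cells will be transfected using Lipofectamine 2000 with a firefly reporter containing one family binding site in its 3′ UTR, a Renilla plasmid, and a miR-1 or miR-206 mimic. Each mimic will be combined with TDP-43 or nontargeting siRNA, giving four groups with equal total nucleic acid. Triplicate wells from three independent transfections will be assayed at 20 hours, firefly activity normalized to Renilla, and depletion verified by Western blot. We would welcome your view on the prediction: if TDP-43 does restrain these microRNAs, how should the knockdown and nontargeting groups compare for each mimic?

Let's start with the signs. The mimic represses firefly, and TDP-43 supposedly restrains the mimic, so removing TDP-43 should strengthen repression. Now suppose we get a misleading answer despite a good Western and steady Renilla. Where could it have entered?

One candidate is TDP-43 depletion changing the reporter independently of the microRNA. All four groups contain a mimic, so we would not see that directly. General effects on uptake, cell health or translation largely divide out with Renilla, however. What remains must act differently on the two constructs, and be about as large as the change in silencing. TDP-43 prefers UG-rich RNA, and neither a miR-1 family site nor a typical luciferase construct offers an obvious strong target. With only 20 hours for indirect effects to develop, a small shift is plausible, but one that reverses the result is unlikely.

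We could also be misled by siRNA competing with the mimic for Argonaute. But the control contains an equal amount of siRNA, so we'd need the two sequences to load very differently, and there is no particular reason to expect that.

Lastly, the Western shows depletion at the endpoint, whereas luciferase accumulates throughout, including the early hours when TDP-43 is still present. That probably shrinks the difference, and would make a null result weak evidence, but it does not change the direction.

So, if TDP-43 restrains these microRNAs, we expect a lower firefly-to-Renilla ratio with TDP-43 siRNA than with nontargeting siRNA, for both miR-1 and miR-206. The drop may be modest and need not be equal for the two. A seed-mutant reporter under both siRNAs would confirm that it depends on the binding site.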